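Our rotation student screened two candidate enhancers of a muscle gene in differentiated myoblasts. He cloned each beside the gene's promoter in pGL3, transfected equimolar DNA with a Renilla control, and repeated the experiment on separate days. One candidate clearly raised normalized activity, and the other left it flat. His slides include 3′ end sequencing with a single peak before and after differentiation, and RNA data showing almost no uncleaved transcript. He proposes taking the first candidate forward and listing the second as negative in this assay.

A hasty negative call can discard an enhancer that works through RNA processing. That risk arises for genes with alternative 3′UTRs, where better cleavage at a weak proximal polyadenylation site can increase mature mRNA. The SV40 site in pGL3 is too efficient to reveal such help. This gene, though, has one 3′ end in both cell states and is already cleaved almost completely. The vector is a fair stand-in, and there is no reason to rebuild it with another ending.

The review therefore follows the ordinary steps.

1. Confirm by sequencing that the plasmids share the same native promoter and differ only in the candidate insert, so that any difference can be assigned to that insert.

2. Check the delivery. He used equimolar amounts, which prevents the larger plasmids from being underrepresented, and he assayed differentiated cells, where the relevant muscle transcription factors should be present.

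3. Subtract background and divide firefly by Renilla for each well. Make sure that both readings lie within the instrument's linear range and that neither insert consistently shifts Renilla.

4. Divide each candidate's normalized activity by the promoter-only value from the same day. This ratio estimates the transcriptional effect. Show its spread across days, counting independent transfections as the replicates.

5. Report the first candidate as enhancing transcription from this promoter, and the second as showing no detectable enhancement in these cells. The response to the first shows that the assay could register an increase.

6. Follow up the active candidate by deleting or repressing it at its own locus, because a plasmid does not reproduce native chromatin. With only one 3′ end, a routine qPCR for total mRNA is a suitable readout.

His design fits the gene, and he can proceed as proposed.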